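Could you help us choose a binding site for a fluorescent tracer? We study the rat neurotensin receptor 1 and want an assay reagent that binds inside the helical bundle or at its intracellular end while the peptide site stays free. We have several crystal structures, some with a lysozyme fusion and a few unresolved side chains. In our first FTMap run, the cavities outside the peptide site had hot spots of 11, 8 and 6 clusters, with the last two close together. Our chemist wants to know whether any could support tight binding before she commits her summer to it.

Choose your candidates by whether they place in the top three within a structure, using FTMap and FTSite together. Your counts do not exclude tight binding. The customary demand for 16 clusters was set for soluble proteins, whereas potent GPCR modulators can occupy pockets whose best hot spot has as few as seven. Competition probably contributes, because the peptide site and lipid grooves draw on the same finite pool of probes.

Start by cleaning the models. Cut away the lysozyme, leave only the seven-helix domain, and complete the unresolved side chains. Otherwise you will waste probes on the fusion and on gaps that don't exist.

Next, run both programs on every available structure. A pocket goes forward if it contains one of FTMap's first three hot spots, labeled 0 to 2, or coincides with one of FTSite's first three sites. Success in a single structure is sufficient, since conformation can change a count roughly twofold.

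Then revisit the pockets that fell short. If your 8 and 6 share a cavity and their centers lie within roughly 5 Å, treat them as 14 and rank again, advancing the pocket if it now makes the top three. Support for this pooling is only anecdotal, so inspect the cavity yourself. Let counts set the order of work, without imposing a new minimum, because no lower one has been validated.

Superimpose the bound peptide and any resolved lipids to mark their sites, which often lead the ranking.

Finally, run controls on receptors with known modulators, deleting the ligand and looking for a hot spot within 5 Å of it. If known sites in this family are missed, accept more ranks.

Tell your chemist that a shortlisted pocket still needs binding data, as nobody has measured how often these predictions are false. Recovery may also be poorer without a modulator in the crystal, and an empty lipid-facing surface rules nothing out.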